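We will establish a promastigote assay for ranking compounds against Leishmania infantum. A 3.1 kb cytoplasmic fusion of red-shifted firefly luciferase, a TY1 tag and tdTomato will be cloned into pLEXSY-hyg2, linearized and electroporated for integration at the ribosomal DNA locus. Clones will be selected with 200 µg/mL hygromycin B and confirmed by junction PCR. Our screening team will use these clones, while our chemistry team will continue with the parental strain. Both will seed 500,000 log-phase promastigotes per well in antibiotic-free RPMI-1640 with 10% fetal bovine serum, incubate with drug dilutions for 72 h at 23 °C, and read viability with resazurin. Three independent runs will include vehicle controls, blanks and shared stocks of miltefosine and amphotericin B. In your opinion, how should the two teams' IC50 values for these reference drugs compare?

Let's follow one engineered promastigote into its well. It has survived electroporation and selection, but that was many divisions ago. It is now in log phase, without hygromycin, in the same serum and at the same temperature as its parent. Amphotericin B binds its membrane sterols, while miltefosine enters through its phospholipid transporter. Neither a cytoplasmic reporter nor hygromycin phosphotransferase has an obvious way to alter those encounters.

Could making the fusion slow it enough to shift the IC50? We would need a substantial change in doublings over 72 hours, whereas reporters at the repeated ribosomal locus are usually well tolerated. The inoculum is fairly dense, so controls may approach stationary phase, but both strains experience that. We might also pick an unusual clone, though a severalfold shift would probably require altered sterols or drug uptake, and hygromycin selects for neither.

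Finally our parasite meets resazurin and reduces it to resorufin, whose fluorescence overlaps that of tdTomato. To distort the curve, tdTomato would have to supply a sizeable signal that doesn't track viability. Accumulated resorufin should be much brighter, and tdTomato broadly follows parasite number anyway. Reading a plate before adding the dye would show its contribution. Luciferase stays dark without luciferin.

So we should expect the two teams' IC50 values to agree within ordinary assay variation, roughly twofold, for both drugs. Amphotericin B should be much more potent in both, typically submicromolar against micromolar for miltefosine, and the comparison can go ahead as planned.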